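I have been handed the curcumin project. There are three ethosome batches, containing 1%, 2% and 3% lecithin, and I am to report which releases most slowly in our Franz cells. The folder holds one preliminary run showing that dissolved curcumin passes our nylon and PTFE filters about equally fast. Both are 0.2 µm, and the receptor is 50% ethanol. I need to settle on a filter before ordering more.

That run contained no vesicles, so it cannot tell me whether they cling to either filter. If they do, the 3% batch could look slowest even if it is really fastest. A wide gap from the solution would not reassure me, since the filter could cause it.

So I need all three batches on both filters, about six cells each, plus curcumin at equal concentration in the same solvent. Whatever happens, the 3% batch stays in.

I will presoak the filters in receptor medium, sample for eight hours, and plot cumulative release per area, corrected for withdrawals, against √time. The straight portion's slope gives the rate, and its horizontal intercept squared gives the lag. Afterwards I will cut up each filter, sonicate it in ethanol for 15 minutes and assay the curcumin.

Then I want each batch's nylon/PTFE rate ratio, with a confidence interval. If it drifts with lecithin beyond scatter, or the ranking flips, a filter is shaping my answer. I will drop one that is slower, lags longer and retains more, and check the other's receptor fluid for lipid before ordering.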